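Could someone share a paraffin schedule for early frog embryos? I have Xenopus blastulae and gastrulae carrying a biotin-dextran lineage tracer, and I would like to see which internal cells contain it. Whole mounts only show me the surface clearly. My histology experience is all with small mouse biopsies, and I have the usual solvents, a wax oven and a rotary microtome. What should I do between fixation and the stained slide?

The usual approach with something this small is about 30 minutes of xylene, to avoid making it brittle. The flaw is that size is a poor guide for yolk-filled embryos. They are reported to section better after a whole night in xylene, so their yolk is a reason to clear for longer. One possible explanation, still untested, is that dense yolk holds on to alcohol, which then obstructs the wax.

Here is the full schedule.

1. Fix in MEMFA for at least an hour.
2. Keep the embryos in 70% ethanol for 24 hours.
3. Give them one hour in absolute ethanol, followed by one in absolute isopropanol.
4. **Clear in pure xylene for 12–16 hours.** This is the big departure from a biopsy routine. Start in the evening; room temperature is a sensible default.
5. Infiltrate in paraffin for one hour at 65°C, embed, and section at 8–10 μm.
6. Take the slides through xylene, absolute ethanol and 70% ethanol, two minutes each, and wash in Tris-buffered saline at pH 7.5.
7. Incubate overnight at room temperature with streptavidin–alkaline phosphatase at 1:5,000.
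8. Wash, equilibrate in phosphatase reaction buffer at pH 9.5, and develop overnight in 10% BM purple at 4°C in the dark.

Your tracer will tolerate the long clearing, although any other label would need checking.

Practise on spare siblings, looking for retained vegetal yolk and an unbroken blastocoel roof. If the middle is soft or falls away, resist blaming excess xylene. Look first for incomplete dehydration, clearing or infiltration.

The support for this timing is qualitative, and 12–16 hours is a working range with no proven optimum. You can test it by dividing one batch, changing only the clearing time, and comparing the fraction of intact sections from each embryo. I would not assume that it helps older, yolk-poor tissue.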